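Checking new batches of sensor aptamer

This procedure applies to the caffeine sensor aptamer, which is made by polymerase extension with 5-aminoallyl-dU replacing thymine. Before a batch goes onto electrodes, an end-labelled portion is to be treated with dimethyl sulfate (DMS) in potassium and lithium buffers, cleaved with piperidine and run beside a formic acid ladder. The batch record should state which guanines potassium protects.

1. Mark every aminoallyl-dU on the sequence. Enzymatically made aptamer DNA is cleaved at these residues in both reactions, giving bands where thymine would leave gaps.
2. Prepare the ladder from the same batch, so that fragments migrate alike.
3. Using the sequence, assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. Counting only purines would shift later assignments, and agreement between lanes would not reveal it.
4. Allow for a band at each modified site without forcing the count, since some might not show.
5. Record protection at guanines only.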